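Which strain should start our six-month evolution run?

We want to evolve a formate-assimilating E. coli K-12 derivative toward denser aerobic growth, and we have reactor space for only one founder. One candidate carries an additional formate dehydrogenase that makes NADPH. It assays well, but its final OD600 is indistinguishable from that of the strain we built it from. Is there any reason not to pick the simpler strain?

Yes, you might spend six months evolving the strain with less potential. Formate hinders respiration, and adding NADPH supply can push reactive oxygen species (ROS) high enough to consume the advantage. Your enzyme assay cannot detect this. The evidence comes from a single yeast lineage, and findings elsewhere are inconsistent, so treat it as a cheap hypothesis to check in E. coli.

The deciding experiment has four arms: each candidate with and without a radical scavenger, using at least three independent clones apiece. Try butylated hydroxytoluene at 10 mg/L from a 1,000-fold acetone stock, vortex to avoid precipitation, and put the same solvent in the untreated arms. Use less if it slows the parent.

Run shake flasks unless you know plates perform equally well. Stored reserves can support roughly two doublings, so transfer several times and carry no-carbon controls.

Now take the engineered/parent ratio of final biomass with scavenger and divide it by the same ratio without. Build the confidence interval on logarithms. A hidden benefit means that this quotient exceeds one and the engineered strain wins among the protected cultures. Helping both candidates equally doesn't count.

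Alongside growth, read ROS after 30 minutes in 20 µM dichlorofluorescin diacetate (485/535 nm), per unit OD. Add glycerol to the formate if you need more cells. In yeast you would also stain mitochondria, but that does not apply here. Look for elevated ROS that protection brings down.

Verify a rescue by a second route, such as a six-hour preculture with 10 µM menadione to induce defenses.

If both routes agree, found the run with the engineered strain plus overexpressed superoxide dismutase or glutathione reductase, whichever gives better growth and ROS. Test that exact combination, as separately helpful enzymes can clash, and check dry weight per formate used.

If ROS remain high, you have no verdict yet. If they were normal, or fall without a gain, choose the simpler founder and look into enzyme flux, ATP or assimilation.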